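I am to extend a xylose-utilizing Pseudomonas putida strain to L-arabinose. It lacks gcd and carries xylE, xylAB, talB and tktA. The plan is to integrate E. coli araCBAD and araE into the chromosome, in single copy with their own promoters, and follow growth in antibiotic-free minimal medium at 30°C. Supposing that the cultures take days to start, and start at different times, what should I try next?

Most people would suspect plasmid loss without antibiotic, but these genes will be in the chromosome. What catches my attention is that we are reinforcing a step, sugar entry, without knowing that it needs help. Output often peaks at moderate drive and then falls, as the harm done by pushing outgrows the benefit. Mass spectrometrists meet this when breaking certain short peptides: about half the customary collision energy gives more signal, probably because harder collisions destroy the useful fragments.

My high setting would be AraE, on top of whatever uptake the cells already have. If it hurts, I would underrate the enzymes, read the lag as starvation, and perhaps worsen it with a stronger promoter. In P. taiwanensis with a similar xylose module, even one native-promoter copy of araE can impair growth on arabinose, probably through excess expression, while araCBAD alone works well. Reports from other labs are mixed, and for my species this is only a suspicion.

So my next construct will be araC and araBAD with their divergent promoter region, leaving out araE and its promoter. I will follow independent clones of both designs on arabinose and glucose for up to a week, recording lag separately from rate. I will also retest colonies from separate late cultures and sequence their cassettes, since repeated stops or frameshifts in araE would argue for dropping it. Only if the minimal cassette fails will I try added transport, at weak, graded expression.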